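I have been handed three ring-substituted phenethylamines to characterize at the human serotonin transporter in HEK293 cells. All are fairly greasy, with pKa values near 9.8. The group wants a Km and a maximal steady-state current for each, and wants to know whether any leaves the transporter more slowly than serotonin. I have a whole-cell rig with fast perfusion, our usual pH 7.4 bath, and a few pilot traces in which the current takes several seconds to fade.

First, I will move the whole dataset, serotonin references included, to external pH 5.5. These amines enter cells as neutral bases, inhibit the transporter from inside, and seep out during washout to reactivate it. Our usual bath would give me low maxima and long tails. The neutral fraction is 1/(1 + 10^(pKa − pH)), so acidifying cuts it about 80-fold.

My bath will contain (mM) 140 NaCl, 3 KCl, 2.5 CaCl₂, 2 MgCl₂, 20 glucose and 10 MES. The pipette stays at pH 7.2, with 133 potassium gluconate, 5.9 NaCl, 1 CaCl₂, 0.7 MgCl₂, 10 EGTA and 10 HEPES. I should confirm that serotonin's Km rises only modestly, to around 1 µM.

I will apply each concentration for 5 seconds at −60 mV, normalize to 10 µM serotonin in that cell, and fit I = Imax·C/(Km + C). A downturn would suggest continuing accumulation.

Even then, I cannot trust decay in plain buffer, because a little escaping amine can still rebind. I will switch from five to ten times Km straight into 100 µM cocaine at pH 5.5, within 100 ms, to catch transporters as they return outward. Serotonin gets identical treatment, and each decay gets a single exponential.

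The whole difference may vanish, which would indicate rebinding. Matching serotonin's roughly 3 s⁻¹ would tell me only that release is no slower than the potassium-dependent return step. Only persisting slowness would support slow release or a slow conformational step. I will repeat with tenfold more substrate, where further slowing would suggest residual permeation, and report ionic conditions with every rate.

This approach rests on few compounds, and other labs' results are mixed. I will check it by recording buffer and cocaine washouts in the same cells.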